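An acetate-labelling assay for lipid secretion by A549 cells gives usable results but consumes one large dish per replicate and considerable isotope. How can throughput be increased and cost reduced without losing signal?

Move to 6-well or 12-well plates and reduce the labelling volume while maintaining the radioactive concentration. Fewer cells give fewer counts, so compensate as follows:

- Label overnight in about 1 ml or 0.5 ml per well, respectively, using low-serum medium without unlabelled acetate.
- Extract all the secretion medium in small glass tubes, adding unlabelled carrier lipid to limit losses.
- Count the whole extract for longer, since 2,000 counts gives about 2% counting error when background is low. Skip chromatography if total lipid is sufficient.
- Harvest about a week after sparse seeding in DMEM, since older, crowded cultures secrete less per cell. The best day may shift with density, so compare days 4, 7 and 10 once.

Spin out detached cells first, and express secretion as a percentage of medium plus cell lipid counts. Compare both formats with your dishes once, including a stimulated control, and choose the smallest that preserves the response. If only phosphatidylcholine matters, tritiated choline is a more selective alternative.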